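A fluorescent reporter is supposed to show which cultured neurons have been silenced by tetanus toxin. I read that the toxin, being an enzyme, works at expression levels too low for any visible glow, so silent synapses get counted as active controls. A threshold suited to obvious cases misfiles the faint ones.

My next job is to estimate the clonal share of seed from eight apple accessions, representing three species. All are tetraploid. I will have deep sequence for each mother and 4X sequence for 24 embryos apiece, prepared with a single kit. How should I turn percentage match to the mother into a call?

Any common threshold would assume that clones look equally convincing in every family. High match would be my glow, and clones with noisy scores my unlit synapses, misfiled as outcrossed. I would underestimate apomixis in particular accessions.

The neuronal problem has an explanation, whereas mine has none yet: some apple genotypes simply mismatch their own DNA, despite equal ploidy, depth and chemistry. Each mother must therefore show me what a true match looks like.

I will prepare three libraries from each mother's DNA alongside her embryos, also at 4X, and plot their scores by mother before pooling. Mothers that agree can share fifth-percentile cutoffs. Any low group gets its own, before I call a single embryo outcrossed.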